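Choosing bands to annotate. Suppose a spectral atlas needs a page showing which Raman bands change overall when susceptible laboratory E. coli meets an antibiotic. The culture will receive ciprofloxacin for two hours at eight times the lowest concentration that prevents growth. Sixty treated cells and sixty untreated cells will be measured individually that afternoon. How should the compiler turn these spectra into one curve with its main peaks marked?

Most people would subtract the mean untreated spectrum from the mean treated spectrum, and here that is the right calculation.

A mean understates a response when cells change in opposing directions or when many do not change. In susceptible laboratory E. coli, two hours of gentamicin or amoxicillin produces such opposing shifts. Near the lowest inhibitory dose, roughly half the cells also look untreated. Those conditions call for examining cells individually before combining them.

The atlas page, however, uses ciprofloxacin, which moves this strain's spectra in only one direction. There are no opposing shifts to cancel, and at eight times the inhibitory dose the mean remains clear.

Remove the glass and fluorescence background from each spectrum and normalise it over 650–1750 cm⁻¹. At every wavenumber, calculate the difference as the treated mean minus the untreated mean. Positive features show bands that have gained relative intensity, and negative features show bands that have lost it. Mark the strongest features, state the dose and exposure time, and use that curve for the page.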